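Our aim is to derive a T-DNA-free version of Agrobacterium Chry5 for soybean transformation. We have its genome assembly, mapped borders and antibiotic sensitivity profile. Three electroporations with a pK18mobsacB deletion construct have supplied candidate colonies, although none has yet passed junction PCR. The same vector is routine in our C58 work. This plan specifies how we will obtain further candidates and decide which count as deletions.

We will stop screening these candidates. Suicide-vector exchange is strain dependent, and without a first crossover, neither larger screens nor harsher counterselection can yield a deletion.

New candidates will come from a borderless pVS1 donor, whose replication should prolong the opportunity for exchange. Its 1 kb arms will enclose an FRT-flanked cassette encoding spectinomycin resistance and sfGFP. Its backbone will carry sacB, eforRed and a separate resistance marker. Eight transformants will each receive an antibiotic-free overnight in broth to permit plasmid loss before plating on M9 containing spectinomycin and 10% sucrose.

Survival will not count as replacement, since persistent plasmid also confers resistance. Any red colony will be scored as retaining backbone. A colony that remains only green after restreaking will be provisional until PCR from outside both arms confirms replacement.

Final acceptance will require Flp excision, loss of the Flp plasmid, genome sequencing, no galls alongside a gall-forming parent, and successful reporter delivery. Because no dependable recovery rate is established, we will record confirmed replacements per culture before scaling up.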